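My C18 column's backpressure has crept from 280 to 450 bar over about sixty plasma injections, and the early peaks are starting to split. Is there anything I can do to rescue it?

Quite possibly. Rising pressure with split peaks usually means plasma debris has partly blocked the inlet, and backflushing often clears it.

1. Locate the blockage first. Remove any guard or inline filter and recheck the pressure, since replacing that may be the whole fix. If pressure stays high with a union in place of the column, check the tubing and needle seat.
2. For a blocked frit, reverse the column if the manufacturer permits it, as some sub-2 µm columns don't tolerate this. Disconnect the detector and flush to waste at half your normal flow with 20 column volumes of buffer-free 95:5 water/acetonitrile.
3. To remove adsorbed lipids and protein, continue with 20 volumes each of acetonitrile, isopropanol and acetonitrile again. That is about 4 to 5 mL each for a 2.1 × 100 mm column. Slow down for the viscous isopropanol, and warm to 40°C.
4. Restore the normal direction, equilibrate and inject a standard dissolved in starting mobile phase.

If pressure recovers but the standard still splits, remake the inlet connection. Persistent splitting suggests a void in the bed, which means a new column. If only samples split, dilute them with water or inject less.

For the next batch, precipitate with three to four volumes of cold acetonitrile, spin at 15,000 g for ten minutes, spin again after reconstitution and use a guard.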